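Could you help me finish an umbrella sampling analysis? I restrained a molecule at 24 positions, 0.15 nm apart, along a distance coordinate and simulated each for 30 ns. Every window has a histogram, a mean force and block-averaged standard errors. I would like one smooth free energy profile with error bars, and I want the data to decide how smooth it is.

Fit a Gaussian process, and learn two noise levels along with its kernel. Your block errors cover only sampling, while residuals also contain kernel mismatch and numerical error. Fixing the noise at those errors can collapse the length scale and spoil the profile.

1. Build the joint value and derivative covariance K from k = w² exp[−(x−x′)²/(2ℓ²)].
2. Form C = K + blockdiag(σf²I, σd²I), plus jitter. Histogram free energies share one unknown σf, and mean forces share one unknown σd.
3. Remove window offsets with P = C⁻¹ − C⁻¹H(HᵀC⁻¹H)⁻¹HᵀC⁻¹, where H marks each histogram value's window and is zero for forces.
4. For observations y, add broad normal log priors on ln ℓ, ln w, ln σf and ln σd to ½Σᵢ[ln Pᵢᵢ − (Py)ᵢ²/Pᵢᵢ].
5. Sample this target with the No-U-Turn sampler and average the profiles, adding their between-draw covariance to the mean conditional covariance.

Expect noise above your block errors. Testing of this approach is limited, so compare with weighted histogram analysis where sampling is good, and distrust any ℓ far below 0.15 nm.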